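What does it mean when a cell stays dark? In developing mouse cortex, small tracer injections miss the oldest neurons when marking those that project to lower brain regions. Count all dark cells as the alternative class, and you can get the order of their births backwards.

In a mouse heart just after infarction, most fibroblasts containing an activation protein have yet to show its fluorescent reporter, probably because of a delay. They contaminate the negative fraction and shrink comparisons. Both fields go wrong by trusting a tool's coverage.

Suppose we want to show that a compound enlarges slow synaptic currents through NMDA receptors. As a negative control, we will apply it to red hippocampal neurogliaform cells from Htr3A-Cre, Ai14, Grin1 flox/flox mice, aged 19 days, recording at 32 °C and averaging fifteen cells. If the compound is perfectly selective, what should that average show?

You want to say nothing, but that assumes the deletion reaches every cell. Any that it misses go on behaving normally. Our negative control is then contaminated like the heart's negative fraction, except that here the misfiled cells are the bright ones. Expect a remaining response, which you might wrongly blame on a second drug target.

For reasons unknown, Htr3A-Cre abolishes synaptic NMDA current in only about a quarter of labelled neurogliaform cells. Half retain NMDA/AMPA ratios above 1, and unlike the heart reporter, matters don't improve between the ages checked, days 6–11 and 16–21. Nkx2.1-Cre nearly eliminates the current with the same allele, so each driver needs calibrating. Measure every cell's ratio before adding compound. The nulls should show no response, while escapers in those slices provide your positive control.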